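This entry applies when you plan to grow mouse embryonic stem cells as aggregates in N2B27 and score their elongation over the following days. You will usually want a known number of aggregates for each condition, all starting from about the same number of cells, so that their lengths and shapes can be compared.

1. Choose non-adherent, round-bottomed 96-well plates, because each well gives one aggregate. Hanging drops do so with serum and LIF, but give several unequal ones in N2B27.
2. Start near 300 counted cells per well, since oversized aggregates grow disorganised or form extra outgrowths.
3. Keep aggregates separate so that they cannot fuse.
4. Measure diameters before claiming uniformity. Wells are the best bet, but are not proven superior to drops on equal terms.
5. Apply CHIR99021 from 48 to 72 hours, as shifting this by a day makes morphology less reproducible.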